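Lookalike pictures are put into memory tests to find out whether people notice small changes. Answering "new" counts as noticing, yet people also answer "new" when they cannot retrieve the original. A category of scenes can thus come top by being harder to recall.

Chemical labelling is used to judge how compactly a new protein sits in the ribosome's exit tunnel, with less label implying deeper burial. But each construct has its own maximum, possibly because outside structure shields the site, so each must be read against its own plateau. Both measurements mix the intended property with another that varies between groups.

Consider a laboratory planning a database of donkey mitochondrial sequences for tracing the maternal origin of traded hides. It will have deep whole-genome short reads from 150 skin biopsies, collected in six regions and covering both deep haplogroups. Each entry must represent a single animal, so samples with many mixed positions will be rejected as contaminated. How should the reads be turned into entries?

Mixed positions stand for contamination here, as "new" stands for noticing and weak labelling for burial. Their second source is distance from whichever reference is chosen. With a single reference, clean samples from the other haplogroup would be rejected disproportionately, and the database would underrepresent that lineage. As with the protein chains, each group needs its own standard. Rescaling the counts would leave false ambiguities in the sequences, however, so the correction belongs in the alignment.

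A reference from another deep lineage inflates mixed sites even with high depth, mapping quality above 30 and a 15% minor allele threshold. Use the standard reference first to assign lineages, rejecting nothing. Select a complete sequence near each lineage's root, map all samples to each with identical settings, and build every entry from its matched alignment. Finally, reject samples whose mixed or missing coding counts exceed the upper quartile plus 1.5 interquartile ranges, setting limits by lineage where the distributions differ.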